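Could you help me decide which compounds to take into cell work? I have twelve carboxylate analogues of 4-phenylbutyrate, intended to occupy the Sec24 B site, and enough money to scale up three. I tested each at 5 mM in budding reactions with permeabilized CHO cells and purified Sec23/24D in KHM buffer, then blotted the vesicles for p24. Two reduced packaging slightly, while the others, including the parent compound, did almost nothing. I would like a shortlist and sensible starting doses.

Your KHM buffer contains about 110 mM acetate, over twenty times your compound concentration. Acetate binds the B-site arginines that your carboxylates are meant to reach, so useful analogues could look inactive and your dose estimates could be too high.

Repeat the screen before choosing.

1. Run reactions in 20 mM HEPES at pH 7.2, 110 mM KCl and 2 mM MgCl2. Use this for the final cell wash and coat protein stocks too, and balance sodium salts with NaCl.
2. Titrate each compound, budding for 10 minutes at 37°C. Include Sec24D L750W to define complete blockade. Expect 10 mM parent compound to roughly halve p24 packaging.
3. Divide each p24 treated/control ratio by the mean ratio for syntaxin 5, membrin, Erv46 and Rer1, provided they change together.
4. Shortlist compounds from the corrected curves, and use those to guide a dose range in cells.

You cannot simply rescale the old results, because acetate's affinity is not established. To gauge its effect, test both buffers at equal ionic strength, with and without drug.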